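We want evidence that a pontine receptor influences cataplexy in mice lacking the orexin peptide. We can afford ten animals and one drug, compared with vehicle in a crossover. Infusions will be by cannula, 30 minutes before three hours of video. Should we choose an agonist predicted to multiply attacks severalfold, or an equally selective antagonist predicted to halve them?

Best answer: Think about how much happens to your controls. Preparation that shifts a baseline hides any treatment acting in the same direction, because the change has already been made. Geneticists know this from a mouse line built for switching off Atf4 on demand: the engineering itself breaks the gene, so throwing the switch changes nothing.

Your engineering is the cannula and infusion. If they quiet the attacks, the antagonist will have nothing to remove, and the receptor will look irrelevant.

In mice lacking both orexin receptors, pontine cannulation plus vehicle can abolish roughly 95% of arrests, leaving under one per three hours, while intraperitoneal saline does not. The evidence is modest, and for your strain this is only a suspicion. Check by recording before surgery, after recovery and after vehicle.

Meanwhile, plan around a near-zero control and choose the agonist, since a large rise can still show. Test it against vehicle and report preoperative counts too, because a rise that stays below them could partly be relief from procedural suppression.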